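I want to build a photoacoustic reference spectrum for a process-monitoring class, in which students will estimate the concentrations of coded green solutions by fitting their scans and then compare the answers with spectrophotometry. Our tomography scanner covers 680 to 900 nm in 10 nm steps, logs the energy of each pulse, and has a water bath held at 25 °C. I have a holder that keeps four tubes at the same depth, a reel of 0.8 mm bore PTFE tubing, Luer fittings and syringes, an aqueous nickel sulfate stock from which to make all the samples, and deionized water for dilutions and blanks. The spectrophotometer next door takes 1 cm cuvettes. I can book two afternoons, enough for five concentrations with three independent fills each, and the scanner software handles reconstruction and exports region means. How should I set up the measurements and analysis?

Nickel sulfate is stable, does not bleach, and has a broad band near 720 nm, so its shape should be easy to recover. The obvious analysis is to scale one reference spectrum and treat the multiplier as concentration. That assumes every solution turns absorbed heat into pressure equally well. Nickel absorbs so weakly that I will need tenths of a mole per litre or more, and that much salt changes thermal expansion, sound speed and heat capacity. A concentrated reference will probably give more signal per unit absorption than a dilute unknown, so students could get excellent fits and still underestimate concentration.

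Attenuation inside the tube works the other way. At 1 M, I estimate that roughly a third of the light at the peak is absorbed across the bore, which also flattens the band slightly. I cannot predict the net curvature or count on cancellation. However, standards and unknowns come from one stock, so a standard of similar concentration shares both effects.

Absorption by the bath and acoustic loss in PTFE should be common to tubes at the same depth, provided illumination across the holder is reasonably even. Temperature is fixed and pulse energy is logged, so neither needs more attention.

On the first afternoon I will scan five evenly spaced concentrations, about 0.2 to 1 M if the stock allows, in five loads of three samples and a water blank, with each concentration's fills in different slots. I will correct for pulse energy once, keep reconstruction and region size fixed, and average the fills. The reference will be all five spectra, interpolated against concentration at each wavelength, and students will find the concentration whose predicted spectrum best fits their scan. The second afternoon goes to coded solutions within that range, compared with cuvette readings at 720 nm after dilution to an absorbance below one.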